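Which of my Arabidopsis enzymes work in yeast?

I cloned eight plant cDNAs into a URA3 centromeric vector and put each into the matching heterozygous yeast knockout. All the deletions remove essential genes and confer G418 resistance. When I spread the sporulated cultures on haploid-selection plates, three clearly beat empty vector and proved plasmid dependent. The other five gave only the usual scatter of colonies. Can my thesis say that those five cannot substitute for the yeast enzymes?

Best answer: Not until you have dissected tetrads from all five. Selection plates may overlook something like one working gene in three, possibly because weak rescue gets lost in that scatter.

Dissect each strain on nonselective medium, alongside strains carrying empty vector and the yeast gene, and give slow colonies a week. Empty vector should leave at most two survivors per tetrad, so look for a third or fourth. Replica-plate to identify them: a rescued spore grows on G418 and without uracil, but not on 5-FOA. If such spores recur, the cDNA complements. If they are consistently smaller than those rescued by the yeast gene, call it partial.

Begin with twenty tetrads and carry on until about fifteen wild-type spores have the plasmid, since a similar number of deletion spores should have received it. Only then does finding no rescue justify your sentence. Leave the gene unresolved if the yeast gene fails or empty-vector deletion spores live.

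That miss rate rests on limited evidence with fungal genes, and reports elsewhere are mixed. List both assays separately to see whether it applies to your plant genes.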